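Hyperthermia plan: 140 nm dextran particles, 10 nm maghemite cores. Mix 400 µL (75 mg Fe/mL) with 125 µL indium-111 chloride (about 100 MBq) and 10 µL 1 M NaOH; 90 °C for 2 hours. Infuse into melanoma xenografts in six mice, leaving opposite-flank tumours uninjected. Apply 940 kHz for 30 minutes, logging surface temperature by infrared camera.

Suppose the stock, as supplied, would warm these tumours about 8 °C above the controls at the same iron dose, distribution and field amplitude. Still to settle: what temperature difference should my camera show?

The labelling step holds the particles at 90 °C with added metal and base, and heating efficiency depends on core size, magnetisation and aggregation. Could the labelled batch heat differently from the stock?

The indium is negligible: 100 MBq is roughly 60 pmol, against 30 mg of iron, or about 0.5 mmol. That is about one indium atom per ten million iron atoms, far too little to alter the magnetism. Maghemite is already fully oxidised, and it needs temperatures of hundreds of degrees to convert to haematite or sinter. The 10 µmol of NaOH goes largely to neutralising the acid in which indium chloride is supplied, and dextran tolerates these conditions, so appreciable core growth or clumping is unlikely.

Mixing dilutes the stock to about 56 mg Fe/mL, so the same iron dose takes about 1.34 times the stock volume.

The labelled particles should heat like the originals. Expect the camera to show injected tumours roughly 8 °C warmer than the opposite-flank tumours by the end of the 30 minutes.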